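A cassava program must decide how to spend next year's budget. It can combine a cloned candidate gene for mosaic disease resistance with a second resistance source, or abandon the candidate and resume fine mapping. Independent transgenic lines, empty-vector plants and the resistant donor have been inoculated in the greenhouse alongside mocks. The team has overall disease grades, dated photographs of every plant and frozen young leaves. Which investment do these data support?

The choice depends on whether the candidate works, so consider how a grade arises.

Let susceptible plants carry viral load V. A gene giving an F-fold reduction leaves V/F. The donor may have other protective genes, so its load can be lower still.

Each symptom has its own relationship to load. Write chlorosis as C(V) and distortion as D(V). Even with F at ten or more, C can fall while D hardly moves. Distortion might need less virus, although that explanation is unproven.

A grade triggered by either symptom behaves like max(C, D). If D stays high, so does the grade, whatever happens to C. Summing also obscures the response by mixing it with an unresponsive score. It follows that C and D must be kept apart and compared with susceptible plants, since nothing requires one gene to match the donor.

1. Consult the mapping data. Resistant-locus homozygotes sicker than the donor predict partial protection, and intermediate heterozygotes suggest a dosage effect.

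2. Rescore coded photographs against same-line mocks. Rate each symptom 1 for absent, 2 for faint, 3 for clear on at least two leaves, 4 for widespread or 5 for severe throughout. Use early, middle and late dates.

3. Compare each line with empty-vector plants by Mann–Whitney for each symptom, correcting for multiple tests.

4. Run qPCR on the frozen leaves and calculate F = control load / line load. Check which symptoms track load, because evidence for the split comes from a single system.

5. Repeat with the responsive symptom declared beforehand, using bacteria-free inoculation if Agrobacterium was used originally.

If independent lines reproducibly show less virus and at least one reduced symptom, the gene gives resistance, even if incomplete, and is worth combining. Relief at unchanged load suggests tolerance. If nothing improves, check splice isoform and protein accumulation before paying for more mapping.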